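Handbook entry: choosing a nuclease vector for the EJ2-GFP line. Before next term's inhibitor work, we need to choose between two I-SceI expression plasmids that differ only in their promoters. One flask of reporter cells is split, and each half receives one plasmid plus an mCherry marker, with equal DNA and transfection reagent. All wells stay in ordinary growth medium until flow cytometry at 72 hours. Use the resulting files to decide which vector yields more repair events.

1. Check what the cells were exposed to. A drug can make an integrated reporter fluoresce without I-SceI and hide inhibition, so drug comparisons need no-nuclease controls, followed by pre-cut plasmid assays if background rises. These cultures received no drug, so the usual comparison applies.
2. Gate on live, single, mCherry-positive cells, because delivery can vary between wells.
3. Apply one GFP threshold throughout, because both groups share the same starting background.
4. Compare GFP-positive percentages across replicates and choose the higher-yielding vector, because it gives more signal to work with.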